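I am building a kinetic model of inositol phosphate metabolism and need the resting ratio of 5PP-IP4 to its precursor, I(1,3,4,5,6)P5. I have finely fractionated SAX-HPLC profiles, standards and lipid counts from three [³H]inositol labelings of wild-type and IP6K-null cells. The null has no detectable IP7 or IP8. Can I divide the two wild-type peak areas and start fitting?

Correct the numerator first, because an unidentified species apparently co-elutes with 5PP-IP4 and would inflate your ratio. Integrate that peak apart from the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, whose rise in null cells can conceal the loss. From lipid-normalized counts at the 5PP-IP4 position, calculate R = null / wild type. Your model input is (1 − R) × wild-type peak counts / wild-type precursor counts.

Most of the peak may survive this correction, though that needs measuring in each line. If the co-eluting species increases in the null, your estimate will be low, so test the fit with higher values too.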